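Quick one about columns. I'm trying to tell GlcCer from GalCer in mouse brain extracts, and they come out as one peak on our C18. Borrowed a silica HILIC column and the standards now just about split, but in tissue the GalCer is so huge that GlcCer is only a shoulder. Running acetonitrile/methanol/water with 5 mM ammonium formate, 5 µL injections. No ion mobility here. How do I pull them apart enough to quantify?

Your best bet is to load less and increase retention. If the standards only just split, a GalCer excess of a hundredfold or more will bury GlcCer. I'd work in this order:

1. Dilute the extract five- and twentyfold and inject 1 to 2 µL. If the shoulder becomes a peak, overload or injection solvent is the problem. Dissolve samples in mobile phase, since extra methanol or water broadens HILIC peaks.

2. Weaken the mobile phase and run isocratically. Start around 97:2:1 acetonitrile/methanol/water with 5 mM ammonium formate and 0.1% formic acid, then adjust methanol in 1% steps. Dissolve the salt in the water and methanol first, and check for precipitation. Keep the column near 25 °C and equilibrate with at least 30 column volumes.

3. Clean up the extract if tissue still looks worse than standards at the same ratio. Load onto silica SPE in chloroform, wash with chloroform, and elute with 9:1 acetone/methanol, leaving most phospholipids behind.

4. Add column length if the peaks are sharp but still overlap. Two columns in series give about 40% more resolution, at twice the pressure and run time.

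Judge each change using standards mixed at a brain-like ratio, such as 1:300, because an equal mix flatters the separation. GlcCer normally elutes first, so it should escape the GalCer tail. Aim for a valley below 10% of the GlcCer height, and check each acyl species separately, since the isomers share transitions but retention shifts with chain length.

Add deuterated GlcCer before extraction to mark the right peak and correct for suppression, then confirm that a small GlcCer spike into brain extract is recovered within about 20%. Use synthetic GalCer for your test mix, as brain-derived material can contain GlcCer.

If you still have a shoulder, separate the classes on borate-impregnated silica TLC, scrape the GlcCer zone using standards in adjacent lanes, and quantify on your C18. It is slower, but copes well with excess GalCer.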